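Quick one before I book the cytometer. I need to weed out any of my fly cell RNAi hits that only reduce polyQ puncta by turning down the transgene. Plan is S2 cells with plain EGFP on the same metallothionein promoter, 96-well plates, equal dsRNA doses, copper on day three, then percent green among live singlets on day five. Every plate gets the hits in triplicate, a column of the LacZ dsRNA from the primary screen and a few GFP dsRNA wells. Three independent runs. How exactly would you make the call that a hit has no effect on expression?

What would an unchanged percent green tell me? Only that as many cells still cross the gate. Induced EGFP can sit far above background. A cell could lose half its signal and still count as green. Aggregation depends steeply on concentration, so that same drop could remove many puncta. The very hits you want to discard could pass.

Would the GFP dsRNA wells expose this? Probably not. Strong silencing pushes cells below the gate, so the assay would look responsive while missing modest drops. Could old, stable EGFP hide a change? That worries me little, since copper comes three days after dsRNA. Does matching LacZ mean no effect, then? Only if LacZ itself does nothing. I know flies lack the gene. I don't know that its dsRNA lacks short matches to fly transcripts. One such match could lower EGFP, and hits that lower it equally would pass. Is yours biased? That is only a possibility, but repeating this layout cannot test it.

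What would? Search both LacZ strands for fly matches of about 19 nucleotides, the usual working length. Add mock wells and an unrelated, match-free dsRNA at equal dose to every plate, with identical copper. If all agree, LacZ stands. If only LacZ is low, use the new control and recheck the puncta calls against it too. If both dsRNAs are equally low, suspect a general dsRNA effect and keep a dose-matched baseline.

I would call no effect when the confidence interval for mean live singlet brightness, across three runs, lies within a preset margin of that validated baseline, say 0.8 to 1.25.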